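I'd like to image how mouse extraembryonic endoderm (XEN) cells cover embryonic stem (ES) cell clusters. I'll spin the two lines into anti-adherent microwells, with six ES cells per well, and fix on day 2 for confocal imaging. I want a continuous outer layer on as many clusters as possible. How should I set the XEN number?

Most people would worry about XEN spreading on the plastic, but your anti-adherent wells deal with that.

You are loading a strong binder onto a small surface, which causes trouble whenever a weaker binder needs room there too. In embryo models that include trophoblast stem (TS) cells, XEN holds ES more tightly than TS does, so about ten XEN cells instead of five can enclose ES and leave TS outside. Labs disagree about how reliably this happens, so anyone making that mixture should check it.

Your wells contain only ES and XEN. There is no third partner to exclude, and enclosure is exactly what you want. Seed generously in the ordinary way, starting at ten to twelve XEN cells per well, and use your day 2 images to score how many clusters have an unbroken layer.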